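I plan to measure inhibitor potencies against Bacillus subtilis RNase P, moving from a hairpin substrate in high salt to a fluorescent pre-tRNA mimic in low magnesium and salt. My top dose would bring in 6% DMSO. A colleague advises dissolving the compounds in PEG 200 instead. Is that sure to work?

No, although it is worth testing. Write the measured rate as v = v₀ × s × i, where v₀ is the solvent-free rate and s and i are the fractions spared by solvent and inhibitor. Dividing by the vehicle control, v₀ × s, erases any solvent loss.

In practice, the Thermotoga maritima enzyme's DMSO tolerance drops from 30% to roughly 2% across such a move. PEG 200 is usable there, but its s is unmeasured.

For your enzyme, determine s = v(solvent only)/v₀ for 6% DMSO and 10% PEG 200, using triplicate initial rates calibrated against uncut and fully cut substrate in each condition. Given clear solvent-free cleavage, keep DMSO if s is about 1. Otherwise, use PEG 200 if it passes and dissolves your compounds, or reduce DMSO.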